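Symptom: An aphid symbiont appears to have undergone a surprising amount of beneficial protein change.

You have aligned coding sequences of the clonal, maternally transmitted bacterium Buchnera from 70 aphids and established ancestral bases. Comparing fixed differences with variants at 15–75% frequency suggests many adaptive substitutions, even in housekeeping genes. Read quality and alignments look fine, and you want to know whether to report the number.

Likely cause: Sweeps in clonal genomes fix mildly deleterious hitchhikers. Your 75% ceiling removes the polymorphisms that reveal them.

Check: Calculate R = non-synonymous variants/(synonymous variants + 1) by frequency class. A clear drop from below 15% to 15–75%, alongside your positive estimate, suggests hitchhiking.

Fix: Recalculate R from every unfixed variant at 15% or higher. Subtract R times synonymous divergence from non-synonymous divergence, and report both versions.

Exceptions: Retain the ceiling if rival beneficial clones dominate, typically leaving no such drop but excess high-frequency replacements. If background selection dominates, both versions may run low.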